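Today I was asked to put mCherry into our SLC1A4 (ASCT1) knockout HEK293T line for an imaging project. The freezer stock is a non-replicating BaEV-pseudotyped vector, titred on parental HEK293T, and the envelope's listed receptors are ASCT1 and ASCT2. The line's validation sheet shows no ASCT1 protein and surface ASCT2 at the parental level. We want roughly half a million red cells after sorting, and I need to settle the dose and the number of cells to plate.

Does losing a receptor change my dose? It would if these cells had only human ASCT1 left, because that supports BaEV entry so poorly that the effective titre can fall about a thousandfold. But my line has normal surface ASCT2, the receptor that accounts for most of the parental titre, so that titre should carry over. I will use our usual MOI of 3 and expect most cells to turn red. Two million cells should cover sorting losses, and I will read the positive fraction at the sort as usual.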